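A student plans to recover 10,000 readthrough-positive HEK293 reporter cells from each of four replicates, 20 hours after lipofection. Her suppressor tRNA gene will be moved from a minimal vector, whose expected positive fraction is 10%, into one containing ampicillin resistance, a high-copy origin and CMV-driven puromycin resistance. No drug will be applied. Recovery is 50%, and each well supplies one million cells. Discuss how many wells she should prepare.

Model answer: The calculation carries a yield over from one construct to another in which the gene gains an active neighbour. Transcription units sharing a molecule cannot be assumed independent simply because different polymerases serve them, so the old yield may no longer hold.

The neighbour here is the puromycin cassette, which Pol II transcribes whether or not drug is present. Strong Pol II cassettes can reduce the fraction of cells displaying Pol III suppressor activity severalfold, to under 2% at 20 hours, in tandem or convergent orientation. The remaining positives can be normally bright. Using 10% gives 200,000 cells per replicate, which could yield only one or two thousand of the cells she needs.

She should preferably leave the tRNA in the minimal vector and supply any marker on another plasmid. If the move is necessary, she should plan on tenfold fewer positives. The harvest is the desired count divided by the product of positive fraction and recovery, so 10,000 / (0.01 × 0.5) gives two million cells. That means two wells per replicate, or eight altogether.

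This margin rests on limited evidence, so she should first compare both vectors at equal copy number, balanced with promoterless filler. The percentage of all live cells that are positive at 20 hours then replaces 1% in her calculation.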